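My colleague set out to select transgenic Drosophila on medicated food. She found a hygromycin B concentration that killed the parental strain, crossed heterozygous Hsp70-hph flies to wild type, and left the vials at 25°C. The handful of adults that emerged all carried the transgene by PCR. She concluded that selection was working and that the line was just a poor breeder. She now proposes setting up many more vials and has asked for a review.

Her checks show that non-carriers die, but they cannot show how many carriers died with them. Background transcription from Hsp70 can be adequate for G418, puromycin and blasticidin and still be inadequate for hph. More vials would reproduce any such loss, and less drug could let non-carriers through. She should try induction before blaming fertility.

Since both marker and insertion site affect the need for heat, the repeat should compare shocked and unshocked vials over a dose range that includes vehicle. Each condition needs four vials, both for her cross and for non-carriers of her background.

She should dry each 8 mL portion of food overnight, poke roughly 20 holes three-quarters of the way down, and let 160 µL of aqueous drug at 50 times final strength soak in for 48 hours. Three pairs go in on day 0, at 25°C.

The essential change is a 30-minute bath at 37°C after 24 hours, repeated on days 3, 5 and 7. Leaving the top quarter of the vial above water helps the parents survive. Vials go back to 25°C after every bath, parents come out after the last, and counting continues through day 21.

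She should then express drug yield as a fraction of vehicle yield under matching heat treatment. The right dose is the lowest that kills all non-carriers while her cross gives about one half, all PCR-positive. To size the final collection, she can multiply shocked vehicle yield by one quarter and by carrier survival on drug, divide her target number of females by that product, and add spares for failed crosses and missed virgins.

This schedule is workable rather than proven best, and the hph evidence is limited to one cassette at one site, so her own comparison should decide. If heat would confound her experiment, nptII with G418 is the better marker.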